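Can a solvent spoil the reaction it hosts? Pyridine can, when chemists link reactive sugars to alcohols through phosphate. Present in enormous excess, it attacks the sugar itself, so the more hindered lutidine is used instead.

A solubilising additive can overstep too. One engineered protein domain melts well below its published temperature in buffer containing CHAPS, probably because this detergent binds the unfolded form. Both ingredients are plentiful enough for minor chemistry to matter.

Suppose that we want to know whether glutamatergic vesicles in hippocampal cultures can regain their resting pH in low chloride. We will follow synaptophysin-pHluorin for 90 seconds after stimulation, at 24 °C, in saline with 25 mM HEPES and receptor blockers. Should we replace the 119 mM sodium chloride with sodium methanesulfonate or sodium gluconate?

Either choice surrounds the process with concentrated, supposedly passive substances whose weak effects can add up.

| Ingredient | Intended job | Unintended effect |
|---|---|---|
| Pyridine | Dissolving | Consumes sugar |
| CHAPS | Solubilising | Probably aids unfolding |
| HEPES with gluconate | Maintaining the bath | Holds vesicle pH up |

The chemistry differs: here the pump probably stalls without chloride, so trapped buffer limits the fall in pH and mimics an absolute requirement.

Choose methanesulfonate, which doesn't buffer and permits full reacidification in 25 mM HEPES. Gluconate leaves a plateau there, though not in 5 mM, so a HEPES-matched control would mislead you. Confirm by testing both substitutes against chloride at both concentrations. The finding that should withstand these changes, and the one to report, is that acidification is slower without chloride.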